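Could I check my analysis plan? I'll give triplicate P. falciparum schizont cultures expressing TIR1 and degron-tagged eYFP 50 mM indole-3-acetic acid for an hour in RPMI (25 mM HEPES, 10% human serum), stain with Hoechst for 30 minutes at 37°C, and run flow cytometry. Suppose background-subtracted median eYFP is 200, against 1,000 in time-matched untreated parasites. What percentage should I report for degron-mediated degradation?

The 50 mM stands out, since auxin degrons usually need about 0.5 mM. Indole-3-acetic acid is a weak acid, and you'd be adding twice as much of it as you have HEPES. Bicarbonate will absorb some, but unless it's neutralised, the medium will acidify, and the protonated form will carry acid into the cells. That matters because eYFP has a pKa near 7, so a cytosolic drop of roughly one pH unit could remove most of its fluorescence with the protein intact. Might it recover during Hoechst staining? Possibly, if you wash the auxin out, but I couldn't assume full recovery, and untreated parasites don't control for any of this.

So you could report an 80% loss of fluorescence, but no percentage for degron-mediated degradation yet. I'd check that you didn't mean 50 µM, then titrate up to about 0.5 mM in pH-matched medium with a vehicle control. Treat parasites lacking the degron or TIR1 identically, and confirm protein loss with an anti-GFP blot. The loss beyond that in those controls is what you can attribute to the degron.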